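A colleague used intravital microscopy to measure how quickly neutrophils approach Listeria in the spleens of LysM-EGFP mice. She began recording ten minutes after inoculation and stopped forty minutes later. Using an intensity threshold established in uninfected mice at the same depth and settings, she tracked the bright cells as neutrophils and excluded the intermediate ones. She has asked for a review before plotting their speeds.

Her assignment is reasonable. Brightness becomes misleading in established splenic infection, when neutrophils and inflammatory monocytes largely overlap in EGFP. At foci a day or two old, she would need another label or would have to pool the tracks as myelomonocytic cells.

These recordings end fifty minutes after inoculation, well within the first two hours, when the resting distinction has been used. Her threshold also comes from matching imaging conditions. She should keep it, summarize the speeds for each mouse, and plot them as neutrophil speeds.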